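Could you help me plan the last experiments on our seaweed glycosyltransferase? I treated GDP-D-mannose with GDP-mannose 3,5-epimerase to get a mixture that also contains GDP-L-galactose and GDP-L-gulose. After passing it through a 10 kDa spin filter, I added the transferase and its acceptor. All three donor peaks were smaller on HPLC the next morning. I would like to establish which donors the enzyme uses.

Isomers that keep interconverting fall together even when only one is consumed, and enough epimerase can survive filtration to cause this. I would therefore do three things.

First, add fresh GDP-D-mannose to filtrate without transferase and follow it overnight. If it epimerises, remove the activity another way and retest.

Next, identify the glycosylated products, starting with early samples. A single product alongside three falling peaks suggests indirect draining.

Finally, offer GDP-D-mannose that has never met epimerase, then the other donors purified. Claim only those that yield their matching product without interconversion.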